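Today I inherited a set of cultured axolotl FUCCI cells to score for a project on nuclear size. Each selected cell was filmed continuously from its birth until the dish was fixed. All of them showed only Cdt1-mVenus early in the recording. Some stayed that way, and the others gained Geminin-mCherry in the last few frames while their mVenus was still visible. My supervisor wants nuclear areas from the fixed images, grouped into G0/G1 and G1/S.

Every cell here has a recorded history, and each double-positive one came directly from the mVenus-only state. That places it at G1/S.

I would hesitate over an isolated image of fixed tissue. Axolotl FUCCI can show both colors again at G2/M, when mVenus comes back after the mCherry-only stretch. In that setting I would need EdU labeling long enough to cover G2 and mitosis, and would read unlabeled double-positive cells as G1/S and labeled ones as G2/M. Reports on that second window are mixed, so I would check for it in full-cycle movies before taking on such samples.

None of my selected cells has even reached the mCherry-only stretch, so none can be in the later window, and EdU would settle nothing further. I will use the ordinary color key, with mVenus alone as G0/G1 and both colors as G1/S. Then I will match each fixed nucleus to its track, outline it using the same settings throughout, and give my supervisor the areas for the two groups.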